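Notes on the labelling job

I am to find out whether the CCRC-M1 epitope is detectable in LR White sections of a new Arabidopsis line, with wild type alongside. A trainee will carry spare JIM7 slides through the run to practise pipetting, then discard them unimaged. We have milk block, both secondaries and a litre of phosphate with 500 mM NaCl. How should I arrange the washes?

Two kinds of probe might share one very concentrated solution, and a background ingredient at that level can suppress what it should merely accommodate. I remember that the salt used to preserve the protein PAI-1 also hides its sensitivity to copper.

The equivalent here is that 500 mM NaCl can make LM and JIM antibodies bind inconsistently, probably by weakening binding. If I needed a pectin result, I would wash JIM7 and dilute its secondary at 100 mM.

But weak binding can mislead me only if I interpret it, and nobody will image those slides. My answer comes entirely from CCRC-M1, in its customary buffer. I'll use the 500 mM stock for everyone's washes and secondary dilutions, and score the new line against wild type as usual.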